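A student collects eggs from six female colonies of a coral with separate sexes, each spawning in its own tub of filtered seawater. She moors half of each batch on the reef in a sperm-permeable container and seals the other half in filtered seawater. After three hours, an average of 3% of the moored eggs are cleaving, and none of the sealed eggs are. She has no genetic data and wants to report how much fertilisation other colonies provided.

**1. When can a low field rate be wrongly credited to other colonies despite blank controls?**

This happens with hermaphrodites that can fertilise themselves. Their eggs are bundled with their own sperm, and selfing may start only after the controls have been scored. A few percent fertilisation can then be entirely selfed, and larval genotypes are needed to identify the sperm source.

**2. Could that explain this student's embryos?**

It could not, because her donors are females of a species with separate sexes. They make no sperm, so any sperm that fertilised their eggs came from another colony. Her sealed batches check for stray sperm introduced during handling and for cleavage without sperm, and they show neither.

**3. What should she calculate and report?**

She should subtract the sealed percentage from the moored percentage for each female, then average the six differences. That gives 3% fertilisation by other colonies, which she can report with a confidence interval that treats females as the replicates. She needs no paternity analysis to support this conclusion.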